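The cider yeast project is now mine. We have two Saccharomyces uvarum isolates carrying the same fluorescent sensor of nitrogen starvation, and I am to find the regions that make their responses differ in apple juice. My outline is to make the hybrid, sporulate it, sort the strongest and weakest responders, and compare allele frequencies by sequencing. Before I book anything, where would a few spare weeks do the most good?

My instinct is to sort repeatedly, but sorting cannot separate linked alleles. For reporter expression in S. cerevisiae, three meioses uncover considerably more loci than one, and added sorts don't recover the difference. Labs differ in their results, and my species and medium are different, so I'll treat three as a starting point. I'll intermate and sporulate twice more without selection, then process first- and third-meiosis cells identically. I'm looking for clearly more peaks at a matched false discovery rate. With that result the extra cycles stay, and without it future spare weeks go to sorting.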